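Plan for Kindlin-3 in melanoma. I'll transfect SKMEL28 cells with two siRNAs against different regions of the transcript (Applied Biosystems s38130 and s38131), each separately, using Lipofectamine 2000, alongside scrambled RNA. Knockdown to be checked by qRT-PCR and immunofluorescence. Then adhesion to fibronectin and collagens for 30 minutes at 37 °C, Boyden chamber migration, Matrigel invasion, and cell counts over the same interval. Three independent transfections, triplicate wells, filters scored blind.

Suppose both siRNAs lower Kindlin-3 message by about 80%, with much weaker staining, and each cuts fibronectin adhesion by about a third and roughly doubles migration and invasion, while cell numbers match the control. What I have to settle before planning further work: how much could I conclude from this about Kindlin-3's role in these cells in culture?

The main question is whether the changes follow from losing Kindlin-3 or from something else the siRNAs do. One possibility is silencing of Kindlin-1 or Kindlin-2, which also regulate integrins, so that their loss could reduce adhesion. To explain these results, however, two different sequences would both have to suppress a relative substantially and produce similar changes in all three assays. The kindlins are related, but their nucleotide sequences differ enough that this is unlikely, and seed-mediated effects would generally differ between the two siRNAs. If another kindlin changed as a consequence of Kindlin-3 loss, that would be part of the mechanism and would not undo the attribution.

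Another concern is that more cells beneath the filter might reflect growth or survival. That would require a difference approaching twofold, which the matched counts over the same interval exclude. Reduced adhesion alongside increased movement is also coherent, because migration often peaks at intermediate adhesion strength, and loosening a firmly attached cell can speed it up.

The results would therefore support the conclusion that Kindlin-3 contributes to fibronectin adhesion and restrains migration and Matrigel invasion in cultured SKMEL28 cells, without a detectable effect on cell number over that interval. Agreement between two separate siRNAs, with knockdown seen in both message and staining, makes this a sound basis for further work. The data would not yet show that weaker adhesion causes the faster movement, or that matrix degradation increases, since doubled motility could itself account for doubled invasion. Rescue with an siRNA-resistant construct and measurement of integrin activation would be natural next steps, but the conclusion in culture is reasonable as it stands.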